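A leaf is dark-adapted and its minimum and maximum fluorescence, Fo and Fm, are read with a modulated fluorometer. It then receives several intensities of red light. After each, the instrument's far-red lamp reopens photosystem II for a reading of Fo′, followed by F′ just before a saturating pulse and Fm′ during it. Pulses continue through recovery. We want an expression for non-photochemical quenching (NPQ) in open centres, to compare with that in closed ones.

First measure g, the signal from an inert fluorescent standard with far-red on divided by that with it off, checking for offsets with a non-fluorescent blank. Signal is yield times measuring intensity, and built-in far-red can raise that intensity. Divide all far-red readings by g, or the inflation will cancel part of the small fall from Fo to Fo′. Then subtract photosystem I fluorescence, roughly 30% of Fo, throughout.

What remains is inversely proportional to the total de-excitation rate. With scale C, basal losses k, photochemistry p, and quenching rates a (open) and b (closed):

Fm = C/k

Fo = C/(k + p)

Fm′ = C/(k + b)

Fo′ = C/(k + p + a)

Hence NPQopen = a/k = (Fo/Fo′ − 1) × Fm/Fo, and NPQclosed = b/k = Fm/Fm′ − 1.

With centres reopened, F′ has the same form as Fo′, so:

Fm/F′ − 1 = (Fm/Fo − 1) + (a/b)(Fm/Fm′ − 1)

Fit this line for each leaf, excluding actinic readings. Its slope should reproduce NPQopen/NPQclosed, using pairs recorded too close together for appreciable relaxation.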